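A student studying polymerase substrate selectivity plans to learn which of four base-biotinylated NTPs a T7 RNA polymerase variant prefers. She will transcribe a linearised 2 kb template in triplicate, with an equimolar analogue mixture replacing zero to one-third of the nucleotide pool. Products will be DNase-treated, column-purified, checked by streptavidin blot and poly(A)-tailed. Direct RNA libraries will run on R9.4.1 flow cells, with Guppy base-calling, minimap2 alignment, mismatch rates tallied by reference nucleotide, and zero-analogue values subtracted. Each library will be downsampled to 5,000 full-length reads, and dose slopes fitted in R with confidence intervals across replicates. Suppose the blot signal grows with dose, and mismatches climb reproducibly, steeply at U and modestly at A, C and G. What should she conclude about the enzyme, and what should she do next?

Let's trace the path from enzyme preference to a mismatch. The polymerase incorporates an analogue, the analogue disturbs the pore current, and Guppy turns that disturbance into a base call. Each slope therefore combines how often an analogue goes in with how often it causes an error, and we want only the first quantity.

Some worries are already covered. Subtracting the zero-analogue values removes ordinary background errors, and rates per reference nucleotide largely account for template composition. Column purification should remove most free biotinylated NTPs, so a rising blot signal supports real incorporation, although it cannot identify which analogue is responsible.

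The harder problem is that we have no reason to expect equal detectability. Biotin linkers sit at different positions on different bases, and the caller was not trained to read them. Modified U might readily be called as C, while modified A might be read correctly or appear as a deletion. For illustration, 5% incorporation with 60% miscalling gives 3% mismatches, whereas 20% incorporation with 5% miscalling gives only 1%. We would rank those two backwards, and do so reproducibly.

The pore also senses roughly five bases at once, so an analogue can cause errors at its neighbours. With all four analogues mixed, the modest slopes at A, C and G could partly be spillover from U. Heavily modified molecules may also stall or align poorly, dropping out of our full-length reads. Neither downsampling nor tight confidence intervals corrects these biases.

She can conclude that the variant very likely incorporates at least one analogue, but calling it U-preferring risks mistaking the sequencer's response for enzyme selectivity. I am confident these data cannot settle the ranking, even though U may prove correct. Next, we should digest her purified RNA to nucleosides and quantify each modified and natural form by LC-MS against standards. Dividing each modified-to-natural ratio in the product by the corresponding ratio supplied will give her the preference she wants.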